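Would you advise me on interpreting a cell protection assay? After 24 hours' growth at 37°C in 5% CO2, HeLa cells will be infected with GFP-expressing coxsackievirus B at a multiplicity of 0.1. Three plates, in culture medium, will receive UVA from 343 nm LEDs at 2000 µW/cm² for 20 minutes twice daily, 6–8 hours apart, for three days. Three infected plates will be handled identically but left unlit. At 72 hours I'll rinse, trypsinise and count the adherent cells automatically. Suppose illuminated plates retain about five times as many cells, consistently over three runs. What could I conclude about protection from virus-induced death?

Coxsackievirus B is lytic in HeLa cells. Infected cells round up, detach and die, releasing virus that infects their neighbours. At a multiplicity of 0.1, only about a tenth of the cells are infected initially, but 72 hours allows several rounds of spread and can destroy most of a monolayer. Rinsing removes dead and loosened cells, so the adherent count is a reasonable measure of the surviving population, including any growth during the assay.

Each of your exposures delivers 2.4 J/cm², giving 14.4 J/cm² over six sessions. UVA acts largely through photosensitisers, such as riboflavin in the medium and flavins in cells, which generate reactive oxygen species. These can damage virus particles and alter the host cell.

Could the light raise the count without protecting anything? It would have to make HeLa cells grow much faster, or keep dying cells firmly attached. Neither is a plausible source of a fivefold difference. These cells already divide roughly daily, and UVA at this dose is more likely to be neutral or to slow them, which would make you underestimate protection. At 2 mW/cm², heating should be slight, and both groups undergo the same handling.

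You could therefore conclude that this UVA regimen substantially protects infected HeLa cultures from virus-induced cell loss at 72 hours, with consistency over three independent runs making chance an unlikely explanation. Report it as about five times as many adherent cells retained. That ratio is not the percentage of deaths prevented, which would need uninfected reference plates. The count also leaves open whether UVA inactivates virus in the medium or limits replication within cells, and whether death is prevented or delayed, but the protection at your endpoint holds in each case.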